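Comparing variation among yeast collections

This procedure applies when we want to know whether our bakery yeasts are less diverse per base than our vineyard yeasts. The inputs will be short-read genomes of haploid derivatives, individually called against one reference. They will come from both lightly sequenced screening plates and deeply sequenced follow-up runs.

Mixed depths matter here. In haploid flies, shallow genomes look too alike, and keeping only universally called sites loses most variation. Yeast needs checking.

1. Quality-mask genomes separately, preserving each one's usable sites.
2. Divide each pair's differences by its shared called sites, invariant included, to get per-base distances.
3. Plot within-collection and reference distances against depth, with and without completeness filtering, because flatness alone misleads.
4. Remove that filter if either distance drops, since that signals bias.
5. If unfiltered distances climb, keep genomes past the leveling-off point and replot.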